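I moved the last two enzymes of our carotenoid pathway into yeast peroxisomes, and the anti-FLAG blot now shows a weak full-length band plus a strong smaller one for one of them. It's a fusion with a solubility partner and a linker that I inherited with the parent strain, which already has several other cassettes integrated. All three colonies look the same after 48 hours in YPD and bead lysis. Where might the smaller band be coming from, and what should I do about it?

The smaller band is most likely the FLAG-bearing piece of a fusion cut at the linker. Check that its size fits, and read the linker sequence and parent genotype before growing anything. In order, I'd consider these causes:

1. Vacuolar proteases are cutting during lysis, which is common with 48 hour cultures and beads. Harvest about 2 OD units at log phase and at 48 hours, and compare your usual lysis with immediate quenching in cold 10 to 20% TCA. If TCA restores the full-length band, just change your extraction.
2. The inherited linker contains a TEV, 3C or similar site, and another cassette supplies the protease. A SUMO partner would be cut by yeast's own Ulp1. Remove the site or change the partner.
3. The fusion is being clipped in living cells, including during peroxisome turnover. Cleavage mainly at 48 hours suggests turnover, so harvest earlier or confirm in an atg36 or pep4 deletion. If it happens throughout, shorten the linker or drop the partner.

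If nothing fits, sequence the integrated cassette, since all three colonies could share a construct error.

Real cleavage matters most if it separates the enzyme from its targeting signal before import, because you could then be making carotenoid outside peroxisomes. If the enzyme is intact, pellets with peroxisomes and gives good titres, you can leave it alone.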